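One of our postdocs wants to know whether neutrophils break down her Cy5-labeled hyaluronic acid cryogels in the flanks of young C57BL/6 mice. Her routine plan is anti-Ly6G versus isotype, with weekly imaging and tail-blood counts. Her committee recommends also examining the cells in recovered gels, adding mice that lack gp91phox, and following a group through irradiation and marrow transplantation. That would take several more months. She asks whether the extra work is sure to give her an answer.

Yes, it will tell her whether her depletion is interpretable and whether breakdown needs the phagocyte oxidase. It is not sure to identify the responsible cell, and the approaches have not been tested against one another.

Without it, she risks dismissing neutrophils on insufficient evidence. In the cryogel and regimen for which this is established, degradation stays nearly normal with blood almost free of neutrophils, yet about a sixth of the usual implant population remains at day 10. Disabling the oxidase nearly stops degradation. Perhaps those few cells make enough oxidant, or perhaps macrophages do.

She should work in this order.

1. Count neutrophils in the gels and surrounding tissue of both antibody groups, on day 1 and near the control half-life. Include intracellular Ly6G, since the treatment hides the surface marker. This matters most, because any remaining neutrophils leave an unchanged curve inconclusive. If only controls have them, confirm absence throughout degradation with an independent marker.
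2. Follow 30 μl gels for two months in gp91phox-deficient males aged 6–8 weeks, with controls matched for sex, age and background. Normalize fluorescence to day 3. A stall shows that the enzyme is required, but macrophages lose it too.
3. Give 1000 cGy and transplant syngeneic, lineage-depleted marrow. Sample implants on days 5, 16, 21 and 26, and nonirradiated controls on days 5 and 16. Expect degradation to start after about three weeks, as neutrophils arrive. Irradiation also greatly reduces implant macrophages, so the timing cannot assign the work.
4. If she must name a lineage, delete gp91phox separately in neutrophils and in monocytes and macrophages. Slowing implicates that lineage, whereas no change clears neither. Intraperitoneal clodronate is no substitute, as it barely affects implant macrophages.

She should accept the advice, begin with the counts, and report the neutrophil role as unresolved if cells remain and no lineage test settles it.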